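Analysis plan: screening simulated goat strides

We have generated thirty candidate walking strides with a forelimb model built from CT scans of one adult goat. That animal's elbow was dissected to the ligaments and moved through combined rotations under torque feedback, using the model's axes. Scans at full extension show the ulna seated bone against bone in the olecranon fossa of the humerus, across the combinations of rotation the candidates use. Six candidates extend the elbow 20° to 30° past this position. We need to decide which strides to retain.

We will reject the six candidates on the measured extension limit.

A cadaver limit can understate living motion when it depends on how hard the operator was willing to pull on soft tissue, or when a few specimens stand in for a different individual. Here, extension ends at a bony stop in the very animal being modelled. Further rotation would drive the ulna into the humerus or lever the joint apart, and neither higher torque nor more specimens would make that a walking pose.

The screen will therefore proceed in the usual way.

1. We will express every simulated frame in the elbow coordinate system used for the dissection.
2. We will subtract the extension angle at bone contact from the simulated angle, at matching values of the other two rotations.
3. We will exclude strides whose excess is greater than the scanning and alignment error, and report the largest excess for each.

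The extension limit will not be widened. The remaining strides will go forward as candidates, since passing this screen does not show that goats use them.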